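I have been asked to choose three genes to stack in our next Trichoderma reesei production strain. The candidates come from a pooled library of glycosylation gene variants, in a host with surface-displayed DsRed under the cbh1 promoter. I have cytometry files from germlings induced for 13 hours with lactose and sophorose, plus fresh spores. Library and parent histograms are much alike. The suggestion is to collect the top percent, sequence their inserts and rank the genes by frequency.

These histograms come from cells measured young enough to pass the nozzle, probably before glycosylation limits secretion. Ranking their inserts could mean ranking noise.

I'll grow library and parent on glucose for 24 hours, then induce on 2% cellulose for about 72 hours. Digesting that mycelium into protoplasts makes it sortable, and usable DsRed signal remains. If a tail extends beyond the parent, I'll collect it into medium containing 1 M sorbitol. The timing explanation is unproven, and brightness doesn't establish secretion, so only clones with higher flask endoglucanase activity will supply genes for stacking.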